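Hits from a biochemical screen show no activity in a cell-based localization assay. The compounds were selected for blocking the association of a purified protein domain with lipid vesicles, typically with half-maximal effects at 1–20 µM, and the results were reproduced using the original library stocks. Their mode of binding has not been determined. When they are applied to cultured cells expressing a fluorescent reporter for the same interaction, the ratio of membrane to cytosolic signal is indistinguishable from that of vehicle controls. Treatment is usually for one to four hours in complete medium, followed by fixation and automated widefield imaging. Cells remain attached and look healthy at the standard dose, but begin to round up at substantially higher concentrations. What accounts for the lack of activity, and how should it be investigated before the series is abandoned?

Most likely, too little free compound reaches the target. A potency of 1 to 20 µM in buffer leaves little margin for serum binding, poor permeability and efflux. The other serious possibility is that the hits act on the vesicles or form aggregates. Rounding at higher doses would fit membrane-active compounds, though it does not prove this.

I would check mechanism first, because improving exposure cannot rescue an artifact. Retest fresh, purity-checked powder, since repeating from library stocks also repeats any contaminant or degradation product. Counterscreen against an unrelated lipid-binding domain, test vesicle dye leakage, and look for aggregates by light scattering. Then measure binding to the protein without lipid, using NMR, SPR or ITC. Inhibition of unrelated domains without detectable protein binding points to a membrane effect, particularly for greasy amines.

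The quickest exposure test is to add 10% serum or equivalent albumin to the vesicle assay and see whether potency disappears. In parallel, treat cells in serum-free medium, titrating up to just below the rounding dose, which may now be lower. Activity in permeabilized cells but not intact ones suggests poor entry or efflux. LC-MS can confirm uptake and stability, although total cellular compound includes material trapped in lysosomes and membranes.

Also make sure the assay can see displacement. Fixation can redistribute lipid reporters, widefield imaging blurs partial changes, and tandem domains or additional protein contacts can resist competition. Image dim cells live by confocal, from the first minutes onward, using a single-domain reporter. Run a positive control through both this and the original protocol, such as ionomycin for PI(4,5)P2 or wortmannin for PI3K products.

If a hit binds the lipid and enters cells but still does nothing, the reporter may be outcompeting it. For PI(4,5)P2, try lowering the lipid partway with a weak enzyme that consumes it, then see whether the compound reduces labeling more than in cells with inactive enzyme. This can reveal sequestration in yeast, but may not carry over to your cells.

Keep the series if fresh material binds the protein directly, or the target lipid selectively, and analogues show coherent structure-activity relationships, since cell activity may simply require submicromolar potency. Drop it if activity vanishes on repurification or tracks leakage and lipophilicity.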